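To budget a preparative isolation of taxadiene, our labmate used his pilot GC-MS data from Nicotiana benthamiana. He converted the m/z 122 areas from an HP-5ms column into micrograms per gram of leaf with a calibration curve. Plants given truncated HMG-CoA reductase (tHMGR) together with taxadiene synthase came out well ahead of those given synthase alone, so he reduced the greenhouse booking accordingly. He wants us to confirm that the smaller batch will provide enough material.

The smaller booking is not yet justified. His calibration also counts a host product, boosted by tHMGR, that nearly coelutes with taxadiene and has m/z 272, 257, 122 and 107 in common with it. The entire advantage could vanish on purification. He should infiltrate tHMGR by itself and examine full spectra for the telltale 218, 203, 175 and 147 ions, both there and in the pilot extracts. If they show up, he must resolve the two peaks and recalculate from taxadiene's area. Meanwhile, he should budget plants using the synthase-only yield.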